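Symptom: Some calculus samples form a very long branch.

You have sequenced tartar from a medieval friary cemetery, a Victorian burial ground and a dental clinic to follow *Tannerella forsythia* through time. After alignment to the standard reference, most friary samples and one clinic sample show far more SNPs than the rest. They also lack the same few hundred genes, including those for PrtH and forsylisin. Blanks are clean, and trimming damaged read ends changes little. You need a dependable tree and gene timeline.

**Likely cause:** When a species is absent from the reference set, its reads align to its closest available relative. Here the probable source is *Candidatus* Tannerella abscondita, a surviving sister species often found in archaeological tartar. It lacks roughly four hundred *T. forsythia* genes, including these two. Treating the pair as one organism makes a shift in species look like a gain of virulence.

**Fix:** Steps 1 to 3 matter most, so finish them before selecting references.

1. Produce a separate de novo assembly for each individual and bin the contigs. Discard bins below 50% completeness or with 10% contamination or more. Favor those reaching 90% and staying under 5%.
2. Gather genus-wide isolate genomes and metagenomic genomes of all ages, because named species leave out cryptic ones.
3. Group everything with dRep at 95% average nucleotide identity. Each group should be a clade in both universal and species-derived marker trees. Groups at 93–95% that intermingle may need merging, and low-quality singletons deserve little trust.
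4. Let one representative of every group compete for the reads. Note individuals carrying several species, and give each species its own SNP alignment. Identifications without an assembly remain tentative.
5. Reannotate with identical settings, build a pangenome, and compare the three periods species by species. A gene also found in relatives from animals was more likely lost than recently gained.

**Verify:** Plot completeness and contamination along the tree to make sure neither explains its branches. Reexamine samples that retain surplus SNPs or matching gaps. Test every apparent absence against the reads, especially for repetitive KLIKK protease genes such as forsylisin. Ancient genes of about 35% GC may be missed even then, so gaps alone never identify a species.

**Interpret:** If the timeline flattens, it reflected which species each site yielded. That does not show the sister species to be harmless.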